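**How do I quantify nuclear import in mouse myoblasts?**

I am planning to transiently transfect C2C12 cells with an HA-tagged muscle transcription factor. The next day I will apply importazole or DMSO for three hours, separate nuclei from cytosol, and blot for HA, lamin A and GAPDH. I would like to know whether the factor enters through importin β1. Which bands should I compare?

Most people would first compare the two nuclear bands and look for the missing signal in the cytosol. That assumes the amount of protein stays constant. In transiently transfected human HeLa cells, importazole can weaken both bands, for unknown reasons, even while import is impaired. Nuclear loss then overstates the defect, and the absent cytosolic rise makes a valid experiment look like a failure.

In mouse myoblasts this is a risk to check. Results also differ between labs, with totals looking steady or rising under other conditions.

1. Transfect parallel cultures with your factor and an HA-tagged non-nuclear protein.
2. About 16 hours later, give each drug or DMSO for three hours. You could start at 50 µM, although that may be toxic.
3. Count viable cells and blot whole lysates of both constructs against a total-protein stain, because the control may not follow your factor. If totals or viability plunge, first try less drug or less time.
4. In three independent experiments, measure nuclear HA over lamin A (N) and cytosolic HA over GAPDH (C). Use the control to gauge nuclear background and any general decline.
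5. Make the key comparison, R = (N_drug / N_DMSO) / (C_drug / C_DMSO). This cancels a decline shared equally by both compartments, but not one specific to either. Do not trust it when nuclear signal approaches background.
6. For support without the drug, you can co-immunoprecipitate importin β1 and image mutants that bind it poorly.

Let the lysates decide how you read the fractions. With steady totals and clean fractions, a nuclear fall and cytosolic rise mean redistribution. If your factor's total rises or departs from the control's, normalize to its own total and confirm by imaging. If both totals fall similarly, conclude that import is impaired only when R is reproducibly below one and the control has no comparable nuclear loss.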